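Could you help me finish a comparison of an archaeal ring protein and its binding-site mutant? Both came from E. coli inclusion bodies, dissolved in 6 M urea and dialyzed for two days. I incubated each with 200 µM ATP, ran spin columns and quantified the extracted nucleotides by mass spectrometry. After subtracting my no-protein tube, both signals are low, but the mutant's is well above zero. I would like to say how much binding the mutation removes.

Give each variant its own control with no added ATP. Nucleotide from E. coli can survive denaturing purification, and your two preparations may hold different amounts. A shared no-protein tube cannot reveal that difference. Too little is known to predict it, so measure it.

1. Extract a portion of each stock now and look for ATP and ADP.
2. Incubate each variant with and without ATP, in replicate. Include ATP-only and buffer-only tubes.
3. Spin everything through identical columns, assay recovered protein, and extract with 80% methanol containing isotopic standards.
4. For each variant, calculate molar ratios: total = (treated protein − ATP only)/monomer, and baseline = (untreated protein − buffer only)/monomer. Use each sample's own recovery.
5. Report both ratios, and compare the variants on total minus baseline, with its uncertainty.

If the mutant's total matches its baseline, you have shown no additional binding. Should that baseline be substantial, test for exchange using ATP labeled differently from your standards. A mutant that releases ATP quickly on the column needs an equilibrium assay.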